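In expansion microscopy of fixed mouse brain at about fourfold expansion, wheat germ agglutinin (WGA) signal is poorly retained with standard anchoring. Staining with biotinylated WGA and anchoring through streptavidin acrylamide gives a brighter result, in both digestion-based (proExM) and denaturation-based (MAP) protocols. Results differ between labs, however, so check both the loss and the gain in your own preparation.

The usual mistake is to predict the expanded signal from bright staining before gelation, or from antibody retention figures. Fourfold expansion alone dilutes a label 64-fold, and any loss comes on top of that.

One possible explanation is that WGA has too few lysines for amine-reactive anchors such as Acryloyl-X (AcX). Alternatively, it may anchor but lose its label during digestion or denaturation. Streptavidin acrylamide carries its own gel anchors, and helps whichever explanation is right.

These amounts work for proExM of 100 µm sections:

1. Permeabilize mildly and stain with 16.7 µg/mL biotinylated WGA for 20 hours at room temperature. Wash.
2. Before gelation, incubate with 20 µg/mL streptavidin acrylamide for 20 hours at room temperature, then wash. Avoid free biotin, which would fill the sites needed for readout.
3. Anchor the tissue proteins with AcX, gel, digest and wash.
4. Incubate overnight with a biotin-coupled dye, such as 6 µg/mL ATTO643 biotin. Wash and expand.

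This costs two extra incubations, and the size of the gain isn't established. The method shows tissue architecture and, on limited evidence, allows major dendrites to be traced. Labeling density is still somewhat lower than in unexpanded tissue, though this is only a passing observation.

In mildly permeabilized, unexpanded tissue, dye-conjugated WGA reaches a few tens of micrometers from the surface, so check signal against depth with this method too. If the center is dim, thinner sections or longer incubations are the first things to try.

Whether the loss and the remedy carry over to other tissues, other lectins or higher expansion factors isn't established, so run a pilot in those cases too.

For the pilot, expand adjacent sections with your usual WGA method, with the streptavidin method, and with the streptavidin method minus WGA, which reveals endogenous biotin and nonspecific binding. Image them at matched settings. If your usual method shows the structures you need, keep it. If both methods are dim, check staining and penetration before gelation. If yours is dim and the streptavidin method is clearly brighter than both it and the control, switch.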